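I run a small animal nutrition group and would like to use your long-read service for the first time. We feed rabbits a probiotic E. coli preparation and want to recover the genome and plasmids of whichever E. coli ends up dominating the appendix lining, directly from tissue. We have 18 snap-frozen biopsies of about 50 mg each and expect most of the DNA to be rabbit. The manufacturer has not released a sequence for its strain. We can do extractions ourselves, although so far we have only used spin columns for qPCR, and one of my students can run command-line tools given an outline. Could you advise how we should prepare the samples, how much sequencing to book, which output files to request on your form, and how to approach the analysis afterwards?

I'd pilot two or three biopsies before booking all 18, and culture alongside, because E. coli may be well under 1% of the DNA.

1. Plate a little homogenate on MacConkey agar and keep about five colonies per animal, though freezing reduces recovery. Culture and sequence the probiotic too, as your reference.
2. Extract about 25 mg with a high molecular weight kit, using proteinase K, RNase and wide-bore tips. Aim for 1 µg by Qubit, A260/280 near 1.8 and fragments above 10 kb. Include a blank. Test any host depletion first, as it can lose freeze-damaged bacteria.
3. Estimate E. coli and rabbit DNA by qPCR, then book one PromethION flow cell with native barcoding, expecting roughly 50 to 100 Gb. For 50x coverage, each sample needs 25 Gb at 1% E. coli, or 250 Gb at 0.1%. Below about 1%, I'd sequence isolates instead, at 300 to 500 Mb each.
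4. Request demultiplexed, super-accuracy FASTQ without host filtering, BAM with 6-methyladenine calls (MM and ML tags), the run report and POD5 files for future rebasecalling.
5. Have your student map to rabbit with minimap2 and keep unmapped reads with samtools fastq -f 4. Leftover rabbit repeats can cause tangles and false plasmids, so use the BAM calls to select reads with Dam methylation, which E. coli has and rabbits lack. Try requiring three confidently called GATC sites, at least half methylated, checking that almost no rabbit reads pass. This won't separate Dam-positive strains or species.
6. Assemble with Flye --meta, with and without Dam selection since it can lose small plasmids, and polish with Medaka. Identify the E. coli contigs, assess them with CheckM2 and MOB-suite, and compare them with the probiotic.

Keep the isolates even if direct sequencing works, since they show which plasmids belong to which strain. Rapid barcoding recovers their small plasmids better than ligation.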